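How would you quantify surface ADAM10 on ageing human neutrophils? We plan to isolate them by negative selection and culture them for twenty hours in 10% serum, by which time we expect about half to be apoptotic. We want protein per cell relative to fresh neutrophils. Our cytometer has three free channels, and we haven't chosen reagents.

Best answer: Your groups will differ in the state of their membranes, which can change how a protein presents itself. A probe whose site gets tucked away reads low however much protein remains. A bacterial surface protein, for example, can lose all antibody staining after one substitution while still being exported and functional, probably through an altered fold.

Your aged cells will expose phosphatidylserine, so any resulting concealment would look like ADAM10 declining with age.

In particular, don't rely on clone 11G2 alone. It hardly stains apoptotic T cells even though ADAM10-dependent shedding increases, probably because this lipid leaves its epitope too near the membrane. Whether neutrophils behave that way needs checking. Choose an antibody to another extracellular epitope, and validate it against surface biotinylation and a knockout line, since it could be masked too. Stain cold, unfixed cells with it and with 11G2 in parallel, including viability dye and annexin V in calcium buffer. Among dye-excluding cells, compare background-subtracted apoptotic-to-live ratios. Similar decreases would favour true loss, whereas a far deeper fall with 11G2 would favour masking.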